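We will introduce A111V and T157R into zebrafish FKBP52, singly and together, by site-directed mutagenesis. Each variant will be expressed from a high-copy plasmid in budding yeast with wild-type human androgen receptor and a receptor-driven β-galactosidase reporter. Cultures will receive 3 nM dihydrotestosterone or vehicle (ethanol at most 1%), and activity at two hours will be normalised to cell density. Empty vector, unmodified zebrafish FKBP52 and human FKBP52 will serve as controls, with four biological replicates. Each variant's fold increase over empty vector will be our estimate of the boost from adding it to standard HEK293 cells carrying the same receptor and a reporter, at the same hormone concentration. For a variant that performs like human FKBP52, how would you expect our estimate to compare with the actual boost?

Suppose the yeast experiment works perfectly: human FKBP52 raises reporter activity severalfold, unmodified zebrafish FKBP52 does little, and a variant matches the human protein. Yet adding that variant to HEK293 cells barely changes the signal. Working backwards, the failure would lie in a step that none of the yeast controls examines, namely treating the two empty-vector baselines as equivalent.

One possibility is that the variant works only with yeast chaperones. Hsp90 and its receptor-folding cycle are well conserved, however, and the receptor is human in both systems. Host differences could alter the size of the effect, but complete loss of the variant's intrinsic activity is not the likeliest explanation.

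The larger difference is that budding yeast has no FKBP52, whereas standard HEK293 cells already express it. The yeast ratio compares abundant FKBP52 with none. The HEK293 ratio compares extra FKBP52 with an endogenous supply that is already assisting the receptor. For the estimate to hold, that supply would have to contribute almost nothing, which is unlikely. As a rough illustration, if full potentiation is fivefold and endogenous protein already delivers fourfold, adding more yields only 1.25-fold.

The hormone concentration probably widens the gap. FKBP52 acts largely by improving hormone responsiveness, so its effect is clearest at submaximal doses. In mammalian cells, 3 nM dihydrotestosterone is usually near the top of the androgen receptor's response curve, leaving little room for improvement.

The yeast figure should therefore substantially overestimate the actual boost. A variant that performs like human FKBP52 will probably give little or modest enhancement in standard HEK293 cells, even though it is fully functional. Yeast remains useful for ranking the variants. Their activity in human cells is best tested in FKBP4-knockout HEK293 cells across a hormone titration that includes subnanomolar doses, with human FKBP52 as the rescue control, while the boost in standard cells must be measured directly.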